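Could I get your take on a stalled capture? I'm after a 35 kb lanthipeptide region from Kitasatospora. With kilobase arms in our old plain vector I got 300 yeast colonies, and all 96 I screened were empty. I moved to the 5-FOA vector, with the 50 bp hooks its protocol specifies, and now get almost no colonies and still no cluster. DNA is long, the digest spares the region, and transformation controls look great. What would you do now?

I'd combine your kilobase arms with 5-FOA selection. The old vector was swamped by reclosed empties. 5-FOA removes those, but 50 bp hooks probably recombine too poorly with your target.

Only about 130 bp fits between promoter and URA3, so put the arms outside the cassette: left arm, promoter, cut site, URA3, right arm. Replace the hooks with a short linker carrying a unique site such as PmeI, and linearize there. Reclosure restores URA3 and kills the cell, while recombination at both arms replaces the cassette with your cluster. The arms need not be at the vector's tips.

1. Map the arms against the digest today. Both must lie within the fragment. If either lies kilobases from an end, cutting just outside it with Cas9 should help. Test guides on PCR products first.
2. Sequence the vector and check the arms against your own isolate. A reversed arm or assembly error can prevent capture, and repetitive arms are worth replacing. Check that uncut vector confers 5-FOA sensitivity.
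3. Confirm that your screening PCR detects a little Kitasatospora DNA spiked into yeast lysate, since high-GC targets easily give false negatives.
4. Repeat in triplicate with 2 to 4 µg of cut DNA and 0.1 to 0.2 µg of linear vector on 1 mg/mL 5-FOA. Wait up to a week and screen everything for both ends and the middle.

Success isn't assured. If that round is negative, try Cas9-cut DNA with your old vector, dephosphorylated and with cuts matched to its arms, and screen several hundred colonies in pools. After that, I'd make a cosmid library or assemble overlapping 5 kb PCR products in yeast.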